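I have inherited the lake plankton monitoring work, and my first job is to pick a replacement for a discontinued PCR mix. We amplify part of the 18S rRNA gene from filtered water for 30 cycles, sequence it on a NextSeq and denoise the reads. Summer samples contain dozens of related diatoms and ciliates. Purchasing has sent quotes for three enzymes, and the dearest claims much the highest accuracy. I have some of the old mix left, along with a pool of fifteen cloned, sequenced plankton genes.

What catches my eye is all those related genes sharing one tube. Their conserved stretches let a half-finished strand from one species prime on another, producing a chimera. The accuracy claim only covers misincorporation, which our denoiser mostly handles. Chimera software is much less dependable, so the dearest enzyme could leave us with the most imaginary plankton.

I cannot assume that the few rankings available for bacterial V4 hold for 18S or for these formulations. I will put the cloned pool and two lake extracts through the old mix and all three candidates, at 22, 26 and 30 cycles.

From the fifteen sequences I will construct every possible two-parent join. A read counts as chimeric when its best join has at least three fewer mismatches than its best intact reference. Dividing that count by total reads and multiplying by 100 gives each enzyme's score. I will also check our caller's catch rate, and the raw and denoised errors in the other reads.

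I will order the lowest scorer with acceptable denoised errors and yield, minimise cycling and reset our quality baseline.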